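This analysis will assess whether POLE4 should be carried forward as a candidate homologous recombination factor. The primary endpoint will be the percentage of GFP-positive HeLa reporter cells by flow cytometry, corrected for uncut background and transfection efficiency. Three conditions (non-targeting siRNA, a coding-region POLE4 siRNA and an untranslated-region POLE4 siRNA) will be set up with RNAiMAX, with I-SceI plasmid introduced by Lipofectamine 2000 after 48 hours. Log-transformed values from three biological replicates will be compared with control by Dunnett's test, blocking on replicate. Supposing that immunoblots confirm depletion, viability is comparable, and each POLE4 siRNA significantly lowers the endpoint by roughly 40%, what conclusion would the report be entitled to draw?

Any siRNA can repress unintended transcripts through its seed sequence, and recombination reporters are sensitive to this because partial loss of a factor such as RAD51 lowers the signal. With a single siRNA, that would leave the result ambiguous. Here, however, two different sequences target separate regions of the transcript and should have largely different off-target profiles. Both would have to hit recombination by accident, and to a similar degree, while also depleting POLE4. Loss of their shared target is much the likelier explanation. Comparable viability and the transfection correction also argue against cell death or poorer I-SceI delivery as the cause.

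The report will therefore conclude that POLE4 depletion reduces homologous recombination in this HeLa reporter by roughly 40%, and that POLE4 should be carried forward as a candidate. Each siRNA's effect will be presented as a back-transformed ratio to control, about 0.6, with its Dunnett-adjusted confidence interval. How POLE4 supports recombination, and whether it acts directly at breaks, will be questions for the follow-up work.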